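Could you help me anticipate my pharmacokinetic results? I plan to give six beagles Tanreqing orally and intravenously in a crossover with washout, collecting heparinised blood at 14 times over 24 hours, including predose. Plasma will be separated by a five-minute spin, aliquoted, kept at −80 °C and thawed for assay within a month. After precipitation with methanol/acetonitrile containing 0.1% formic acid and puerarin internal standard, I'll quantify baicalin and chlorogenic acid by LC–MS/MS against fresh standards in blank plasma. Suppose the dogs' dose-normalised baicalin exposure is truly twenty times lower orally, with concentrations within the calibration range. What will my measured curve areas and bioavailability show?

The obvious expectation is an oral baicalin curve area about one-twentieth of the intravenous one after dividing each by its dose, giving an absolute bioavailability of about 5%.

What could undo that is loss of baicalin before assay. It can oxidise in neutral plasma, and neither fresh standards nor puerarin added at extraction would correct for earlier degradation. However, a five-minute spin and a single thaw give little time for this, a month at −80 °C should cost little, and the acidified solvent favours stability. More importantly, distorting bioavailability would require different fractional losses for the two routes. These samples come from the same dogs and receive the same handling, so any modest loss should largely cancel. Even if both sets lost 10%, areas of 100 and 5 would become 90 and 4.5, still giving 5%.

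The straightforward expectation therefore holds. With concentrations inside the calibration range, your measured areas should be close to the true ones, and the dose-normalised oral area should be roughly twenty times lower. Calculate F = (oral AUC/oral dose) ÷ (intravenous AUC/intravenous dose) for each dog, then report the geometric mean and confidence interval. Individual dogs will scatter, but the group should centre near 5%. Chlorogenic acid will have its own bioavailability, calculated from its own curves.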